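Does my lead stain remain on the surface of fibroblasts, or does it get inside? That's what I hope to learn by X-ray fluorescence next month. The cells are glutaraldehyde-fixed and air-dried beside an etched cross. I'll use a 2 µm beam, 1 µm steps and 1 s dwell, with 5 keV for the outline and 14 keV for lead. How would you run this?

Most people would outline the cell, map the lead, and line up both images on the cross. However, 5 keV exposure can make even preserved, dry cells contract, so surface stain mapped afterwards looks internal. Matching the cross fixes displacement while leaving that distortion intact. Instead, take the 14 keV lead map first and the 5 keV outline last, cutting its dwell as far as contrast permits. Findings elsewhere are mixed, so measure a spare fibroblast under the microscope before and after scanning at your settings.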